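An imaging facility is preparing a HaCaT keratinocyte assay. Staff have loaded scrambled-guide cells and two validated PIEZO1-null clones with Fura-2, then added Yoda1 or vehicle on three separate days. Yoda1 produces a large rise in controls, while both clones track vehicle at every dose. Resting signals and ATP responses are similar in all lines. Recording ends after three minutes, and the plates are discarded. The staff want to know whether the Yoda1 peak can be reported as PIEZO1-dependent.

Each peak consists of a resting signal, an addition artifact and a drug response. Subtracting the resting signal gives the rise, Δ. Subtracting the vehicle rise removes the artifact:

D = Δ(Yoda1) − Δ(vehicle).

In controls, D = P + U, where P requires PIEZO1 and U does not. In null cells, D = U. The difference between genotypes therefore estimates P.

Trouble arises when this result is extended to proteins measured after days of exposure, when U may be different. Such slow effects often disappear with PIEZO1 loss but sometimes partly persist. Findings vary among labs, so anyone studying them should check each endpoint in their own null cells.

Here the experiment ends at three minutes, and the claim concerns the very signal measured in the knockouts. Nothing is being extrapolated, so the ordinary comparison is right. Normal ATP responses show that the clones can report calcium, and their vehicle-like traces put U near zero.

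Calculate D for each line, dose and day, compare genotypes matched by day, and report the peak as PIEZO1-dependent, with a confidence interval for the difference.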